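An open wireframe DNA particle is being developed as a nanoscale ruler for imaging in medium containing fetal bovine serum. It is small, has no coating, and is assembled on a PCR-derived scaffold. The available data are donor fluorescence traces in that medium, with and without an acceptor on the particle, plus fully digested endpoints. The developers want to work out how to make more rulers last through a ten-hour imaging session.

Begin with what the signal counts. Transfer efficiency is E = 1 − I_DA/I_D, using donor brightness with and without acceptor. Each broken ruler moves the average from its initial value toward the DNase value, so the share left is (E − E_digested)/(E_initial − E_digested).

Now consider what controls that share. Supplying α-thio-dNTPs in asymmetric PCR places nuclease-resistant linkages along the scaffold. If protection were their only effect, you would add as much as synthesis permits. Yet the scaffold must also assemble, and misfolded rulers are quickly attacked. Assembly falters around 35% and is poor at 50%, while PCR remains productive, and surplus staples offer no evident rescue.

It follows that the best dose is modest, in practice 15–20%, which leaves roughly twice as many particles after ten hours. Use 40 µM thio plus 160 µM standard nucleotide for each base, and reduce the thio share if microscopy shows more unfolded scaffold than in unmodified rulers.

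This estimate comes from one shape in mouse serum. Confirm it with 0, 10, 15, 20 and 35% in a single lot of bovine serum, judging folding and survival together.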